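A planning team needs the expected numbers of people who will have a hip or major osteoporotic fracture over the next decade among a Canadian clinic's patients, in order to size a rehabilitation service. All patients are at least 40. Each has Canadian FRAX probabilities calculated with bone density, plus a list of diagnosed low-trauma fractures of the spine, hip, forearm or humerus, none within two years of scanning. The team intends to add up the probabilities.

Rescale each probability by fracture history before summing. FRAX collapses all histories into yes or no, so risk tied to site and number goes missing. A group's actual risk equals its mean prediction times k, its observed-to-predicted ratio. Expected cases therefore equal Σ(k × p), where p is each patient's probability.

For major fractures, k is 1.3 after a clinical vertebral fracture or at least two fractures. For hip, k is 1.7 after at least two. Otherwise, including a lone hip fracture, k is 1. These values are only internally validated, so present the plain sum too.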